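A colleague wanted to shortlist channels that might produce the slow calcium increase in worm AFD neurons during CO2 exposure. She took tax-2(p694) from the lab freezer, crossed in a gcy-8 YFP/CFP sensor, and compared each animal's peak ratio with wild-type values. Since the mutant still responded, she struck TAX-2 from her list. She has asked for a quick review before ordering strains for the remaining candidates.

TAX-2 belongs back on the list, and the order should wait. Her allele deletes promoter sequence and need not behave as a null in AFD. The slow increase she cares about grows in p694 yet disappears in the null, tax-2(ot25). She risks searching for a replacement for a channel that this phase requires.

She should record both alleles with the same sensor. Because gcy-8 activity falls in the null, she will need to retain faint worms during the cross, genotype them, and use longer exposures with matched wild-type controls.

Her measurement also needs changing. The peak reports the spike at CO2 removal, normally three to four times the slow increase. She should compute (Rf − R0)/R0, taking R0 from the 30 seconds before CO2 and Rf from the final 30 seconds of a three-minute pulse. The opening dip and removal spike need their own scores, since neither allele silences everything.

Before accepting a flat result, she should verify that a normal increase would be detectable in such faint cells. Why the alleles differ is unresolved, and AFD-specific rescue would help her investigate.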